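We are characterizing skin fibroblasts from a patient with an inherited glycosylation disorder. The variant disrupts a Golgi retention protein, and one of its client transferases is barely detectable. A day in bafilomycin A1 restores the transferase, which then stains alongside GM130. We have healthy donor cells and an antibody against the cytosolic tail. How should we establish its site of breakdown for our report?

Bafilomycin can apparently trap transferases in the Golgi, so your staining leaves the destination unknown. Omit it and isolate lysosomes magnetically from patient and donor cells after 24 hours of dextran-coated magnetite and a 24-hour chase. Compare untreated cultures with cultures given E64d, leupeptin and pepstatin A throughout that chase, since digestion can erase the evidence. Check fraction purity, then blot for intact enzyme and small tail fragments, normalizing to LAMP1. Enrichment in patient lysosomes, with fragments or after inhibition, supports lysosomal breakdown. A blank blot cannot exclude it.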